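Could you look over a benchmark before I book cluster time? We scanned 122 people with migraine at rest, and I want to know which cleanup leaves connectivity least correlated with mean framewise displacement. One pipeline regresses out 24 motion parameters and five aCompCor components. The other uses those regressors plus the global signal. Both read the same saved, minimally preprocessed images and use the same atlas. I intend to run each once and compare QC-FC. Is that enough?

QC-FC changes between reruns when denoising contains a random step, such as the decomposition in ICA-AROMA, especially with DiCER afterward. Such pipelines need about ten complete repetitions. Yours use only motion parameters, aCompCor and the global signal, which are deterministic on fixed images, so rerunning would return the same answer.

Go ahead with one run each. Correlate every edge with mean displacement across participants, and report the signed mean and median absolute correlation. For an interval on the difference, bootstrap participants, using the same resamples for both pipelines.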